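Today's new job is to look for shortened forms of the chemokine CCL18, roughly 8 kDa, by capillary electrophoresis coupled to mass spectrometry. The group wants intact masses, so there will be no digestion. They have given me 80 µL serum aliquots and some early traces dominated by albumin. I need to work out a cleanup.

My instinct is buffered urea to free bound chemokine, followed by a mild 50% acetonitrile precipitation. But urea may keep albumin dissolved, 50% clears it incompletely, and buffer salts push small proteins out of solution sooner. Acetonitrile supplies partial denaturation anyway. So I will combine each aliquot with 80 µL of plain water and 240 µL of acetonitrile, reaching 60%, then sonicate, centrifuge and dry the liquid phase. I cannot assume CCL18 stays soluble, so I will immunoblot both fractions at this and neighbouring percentages before committing the samples.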